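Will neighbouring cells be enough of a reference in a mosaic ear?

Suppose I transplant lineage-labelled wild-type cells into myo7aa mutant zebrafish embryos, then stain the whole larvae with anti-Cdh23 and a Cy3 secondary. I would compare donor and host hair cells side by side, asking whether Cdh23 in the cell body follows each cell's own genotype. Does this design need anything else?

It needs more sensitive detection. Neighbours share staining conditions, but a reference cell only helps if it has signal to lose. With a conjugated secondary such as yours, even wild-type hair cells show Cdh23 in the bundle alone. Donor and host cell bodies would match because neither is detectable.

Replace the Cy3 antibody with a biotinylated secondary, follow it with avidin-biotin-peroxidase complex, and develop with fluorescent tyramide in a colour distinct from your lineage label. In ordinary larvae, this exposes a wild-type cell-body pool and its sharply diminished staining in myo7aa mutants. How the cells behave in a mosaic is what you will be finding out.

Develop untransplanted wild-type and mutant larvae identically alongside, so you know the batch can show the difference. Include Cdh23-deficient and no-primary larvae, and resolve any signal that persists in them. Score each cell's body separately from its bundle, and don't treat donor-to-host brightness as a protein ratio.

Keep the mosaic design, switch to amplified detection, and score the mosaics once the wild-type cell bodies show specific staining.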